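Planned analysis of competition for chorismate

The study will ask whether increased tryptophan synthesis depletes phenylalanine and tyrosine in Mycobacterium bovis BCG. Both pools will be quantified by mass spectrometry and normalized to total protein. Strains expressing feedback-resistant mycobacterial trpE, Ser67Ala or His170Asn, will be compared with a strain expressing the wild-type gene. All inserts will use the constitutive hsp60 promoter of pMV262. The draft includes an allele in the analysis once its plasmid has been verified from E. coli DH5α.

The alleles represented in these data depend on the cloning host. In DH5α, both pMV262 variants consistently fail to clone while the wild type succeeds, so the draft rule would eliminate both experimental groups.

Inclusion will instead depend on verification in BCG. We will ligate the variants into phosphatase-treated vector, desalt, and electroporate directly into competent BCG. After antibiotic-free recovery, all cells will go onto 7H11 with 25 µg/mL kanamycin for three weeks at 37°C. Clones must pass digestion, sequencing and PCR across vector-insert junctions, which distinguishes plasmid from chromosome. The wild-type plasmid will come through DH5α. We will then express each variant's amino acid pools relative to the wild-type strain.

A collaborator asks, "Can we really count on getting the strains that way?"

Yes, the route gives correct clones of these exact constructs in BCG. There is no dependable figure for clones per pulse, so a single attempt is not guaranteed. We will prepare spare competent cells and schedule mass spectrometry once the clones are sequenced.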